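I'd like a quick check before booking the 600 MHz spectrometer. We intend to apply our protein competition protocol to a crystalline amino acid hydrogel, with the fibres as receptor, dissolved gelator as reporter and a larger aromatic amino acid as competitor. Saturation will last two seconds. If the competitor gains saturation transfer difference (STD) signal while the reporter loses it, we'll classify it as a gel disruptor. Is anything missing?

Your receptor is made of your reporter. When ligand and host are the same substance, the number of sites is free to change, and a supposed rival can become more host. The reporter's signal can then shrink with no displacement, probably because tighter binding delays its return to solution.

Your larger amino acid could do just that while still exchanging visibly. You would call it a disruptor even if it substantially raised the modulus.

A loss of gelator STD occurs in firmer, softer and unaltered gels, so two more measurements are essential. Obtain the dissolved gelator concentration from fully relaxed spectra against a coaxial standard, after intensities stabilise, with a control containing equal gelator. Also run carbon-13 cross-polarisation magic angle spinning on wet gel, where broad additive peaks point to incorporation.

For the STD itself, span 0.25–6 seconds, fit STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k. Keep the label "disruptor" for an additive that increases dissolved gelator and proves softer by rheology.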